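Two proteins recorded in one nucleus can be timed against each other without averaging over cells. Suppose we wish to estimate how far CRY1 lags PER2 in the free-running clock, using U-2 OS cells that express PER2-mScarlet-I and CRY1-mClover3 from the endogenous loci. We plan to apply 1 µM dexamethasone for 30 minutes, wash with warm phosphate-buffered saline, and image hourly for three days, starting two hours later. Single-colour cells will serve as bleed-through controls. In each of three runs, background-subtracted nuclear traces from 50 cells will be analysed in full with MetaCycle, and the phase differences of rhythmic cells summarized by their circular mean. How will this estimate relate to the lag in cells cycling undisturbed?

Pairing the traces cancels whatever shifts both proteins equally, including the resetting of each cell's clock, so what matters is anything that affects them unequally.

Dexamethasone is one candidate. PER genes respond directly to glucocorticoids, whereas CRY1 mostly follows through the clock, and starting two hours after washout will capture some of that early response. However, the pulse is brief, PER2 turns over within hours, and most of your record comes after the transient. As a rough calculation, an extra PER2 bump as large as the rhythm's amplitude, lasting six hours and placed at the worst phase, would move a 72-hour sinusoidal fit by about 40 minutes. The expected lag is several hours, because CRY1 transcription peaks well after PER2 transcription. To manufacture that lag, the drug would have to keep the proteins displaced through all three cycles, which is unlikely after washout.

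The fluorophores also differ, and their maturation delays will not cancel exactly. Maturation delays the visible peak, particularly for a longer-lived protein. Both mScarlet-I and mClover3 mature in roughly an hour or less, though, so the mismatch should amount to tens of minutes. That would matter only if you needed sub-hour accuracy. Your single-colour controls cover bleed-through, which would otherwise pull the phases together.

Your circular mean should therefore be a reasonable estimate of the undisturbed lag, with CRY1 following PER2 by several hours and a systematic error of roughly an hour or less. Any residual dexamethasone effect is more likely to lengthen the lag slightly, by making PER2 look early. You can gauge that from the same recordings by refitting without the first 24 hours, using a common period for both channels in each cell. I would expect a small adjustment and the same conclusion.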